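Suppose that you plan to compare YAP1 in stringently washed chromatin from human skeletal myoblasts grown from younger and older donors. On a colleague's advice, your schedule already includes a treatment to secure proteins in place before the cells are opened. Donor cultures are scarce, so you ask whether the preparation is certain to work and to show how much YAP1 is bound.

You can count on retention in this system. RIPA removes YAP1 from human muscle cell chromatin pellets, and crosslinking beforehand with DSP keeps it there. Whether all of that YAP1 was bound is unsettled, because DSP could also tether bystanders.

1. Cover each rinsed 10 cm dish with 1 mM DSP in 6 mL PBS for 30 minutes at room temperature. This step matters most, and the cells must still be intact. Leave DSP off one dish to show its effect.
2. Add 180 µL of 1 M Tris pH 8.0 for 15 minutes to use up the remaining reagent.
3. Remove most other protein with 400 µL of lysis buffer (50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS, RNase and protease inhibitors) containing 6 M guanidine hydrochloride.
4. Centrifuge at 15,000 × g for 10 minutes, then rinse five times with 400 µL PBS to clear the denaturant.
5. Sonicate in 100 µL of guanidine-free lysis buffer. Incubate with micrococcal nuclease and 2 mM CaCl₂ at 37°C for 30 minutes to cut up the DNA.
6. Centrifuge at 20,000 × g for 30 minutes and break the crosslinks with DTT in sample buffer. Blot both fractions, since roughly half the YAP1 stays behind with the histones.
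7. Run a mock digest and ChIP-qPCR before reporting binding, because the extract also holds mitochondrial and cytoskeletal proteins.
8. Use ordinary fractionation for any nuclear-to-cytoplasmic comparison, as it recovers nuclear YAP1 in several cell types. Its success differs among labs, so immunostain sister cultures. If they show nuclear YAP1 but the blot shows it soluble, DSP is the first remedy to try.

Go ahead with the donor cultures as planned, and report the bands as retained YAP1.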